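Large T is used to keep mouse fibroblasts dividing, partly by holding down the damage regulator p53. According to my reading, severe and lasting DNA damage can still induce p53's targets and halt these cells, probably because enough of the protein escapes restraint.

I also read about LDN-193189, used to shut off SMAD1/5 signalling. It does so when BMP is the stimulus, but leaves part of the response to TGF-β, possibly with help from an adjacent receptor. Each block is good enough for one job and then gets assumed complete for another.

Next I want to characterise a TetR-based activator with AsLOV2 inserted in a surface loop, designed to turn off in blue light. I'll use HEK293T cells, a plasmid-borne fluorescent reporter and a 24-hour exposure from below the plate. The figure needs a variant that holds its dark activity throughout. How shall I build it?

My reflex would be to mutate Cys450, since that stops the flavin adduct forming. But this is another block proven for one purpose, and my day of light resembles the unrelenting DNA damage. If signalling persists, my reference will sag in the light, and I'll underestimate how much of the effect belongs to AsLOV2.

C450V can indeed keep around twentyfold switching overnight, where wild type gives around 150-fold, possibly through flavin photoreduction. C450A blocks the same step, so I can't assume it is safer. I'll make Q513L, which can flatten the response. Other groups' findings are inconsistent, so it gets a full 24-hour light and dark test beside the parent and the insertion-free activator. I'll calculate (dark − background)/(light − background) and look for about one. Because a dead protein could also pass that test, its output must resemble the parent's in darkness too.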